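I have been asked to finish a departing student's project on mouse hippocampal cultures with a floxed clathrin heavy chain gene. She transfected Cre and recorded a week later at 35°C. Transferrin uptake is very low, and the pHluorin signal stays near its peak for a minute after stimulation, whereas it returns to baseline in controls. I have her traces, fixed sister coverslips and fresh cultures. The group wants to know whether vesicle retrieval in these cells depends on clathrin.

My first question is whether the depletion went far enough. That matters when transferrin uptake is blocked, retrieval looks normal, and someone concludes that retrieval needs no clathrin. With about a quarter of the protein left, uptake is largely gone while retrieval can carry on almost unchanged. Retrieval may collapse only near an eighth, even at physiological temperature. A negative result therefore needs a depletion series, with both processes plotted against measured residual protein.

Here, though, the fluorescence stays up. Retrieval appears to have failed already, and leftover clathrin cannot be hiding an effect that I can plainly see. I can use the ordinary comparison of knockout and control at her single time point.

1. I will confirm protein loss on the sister coverslips, dividing background-subtracted clathrin staining in transfected cells by that in untransfected neighbors.
2. I will normalize each trace as (F − baseline)/(peak − baseline), so that smaller responses do not pass for slower ones.
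3. I will compare initial decay slopes in percent per second, because time constants are unreliable for such flat traces.
4. I will apply external acid during the plateau in fresh cultures. Quenching would show that the reporter is still exposed to the bath, rather than inside slowly acidifying compartments.
5. I will restore wild-type clathrin, which should bring retrieval back.
6. I will stain for other endocytic proteins, which should be unchanged.

If those checks hold, I will report that retrieval depends on clathrin under these conditions. Other labs have had mixed results, so I will check that the block repeats in independent cultures and limit the claim to our preparation. Rescue cannot exclude every indirect effect of prolonged depletion, and these recordings neither resolve ultrafast endocytosis nor identify the step that fails.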